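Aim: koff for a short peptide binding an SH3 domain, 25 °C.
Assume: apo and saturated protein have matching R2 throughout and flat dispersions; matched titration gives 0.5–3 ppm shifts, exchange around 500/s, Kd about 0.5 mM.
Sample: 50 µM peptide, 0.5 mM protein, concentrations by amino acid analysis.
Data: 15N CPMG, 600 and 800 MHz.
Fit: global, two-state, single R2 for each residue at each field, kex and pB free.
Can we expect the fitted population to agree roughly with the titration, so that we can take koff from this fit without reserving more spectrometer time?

With 0.5 mM protein, 50 µM peptide and a Kd of 0.5 mM, the binding quadratic gives about 24 µM complex. The observed protein is therefore about 4.9% bound, a suitable minor population for CPMG. Since kex equals kon times free peptide plus koff, koff is kex multiplied by (1 − pB), or roughly 475/s.

Suppose the fit returns a population near 5%. An intrinsic excited state could give that number by coincidence, as could transient self-association, but either should produce dispersion in the apo protein, which is flat. Motion within the complex is likewise excluded by the flat saturated profiles. Unequal intrinsic relaxation in the two states could bias a fit using one R2, but the endpoint rates match throughout. A very short-lived encounter complex could remain invisible, yet it would simply be absorbed into the effective dissociation rate being sought.

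Suppose instead that the population comes out wrong or undetermined. The usual cause is fast exchange, where population and shift difference merge into a single product. Here, nitrogen shifts of 0.5 to 3 ppm correspond to about 190 to 1,150 rad/s at 600 MHz and 250 to 1,530 rad/s at 800 MHz. Against 500/s, the residues span both sides of intermediate exchange, so a global fit at two fields can separate the parameters. That spread also guards against the slow limit, where mainly the forward rate is determined.

Weak dispersion is not a likely obstacle either, because the expected exchange contributions run from about 3/s to 20/s, readily measurable at this protein concentration. A mistaken peptide concentration would move the population almost proportionally, but amino acid analysis addresses that. Moreover, at a given kex, changing pB from 5% to 7% alters koff by only about 2%.

On the stated assumptions, the fitted population should agree roughly with the titration. Take koff as (1 − pB) times kex from the planned fit, without reserving more spectrometer time.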